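Is a control inactive just because the active ingredient is missing? Pharmacologists sometimes assume so of a nitric oxide donor left to decay. Yet the aged solution can nearly extinguish receptor responses in brain sections, probably through unidentified products. A comparator has to be judged by what it does.

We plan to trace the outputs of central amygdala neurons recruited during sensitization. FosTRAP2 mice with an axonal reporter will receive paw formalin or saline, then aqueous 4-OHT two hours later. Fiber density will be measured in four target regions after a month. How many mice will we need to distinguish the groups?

Sample size depends on the gap above a sham, and a sham that mimics the treatment narrows that gap. Saline lacks formalin as the aged stock lacks donor, but its injection still activates the amygdala. At two hours, those neurons get labeled, so their axons could mask pain-related projections. More mice would only measure the mixture more precisely.

Settle the delay before the numbers. By about five hours, saline labeling is near baseline while formalin labeling persists. This estimate is preliminary, so pilot both injections at two and five hours beside a 4-OHT-only group. Keep the delay that best isolates formalin, probably five hours, and calculate group size from the variation between mice at that delay.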